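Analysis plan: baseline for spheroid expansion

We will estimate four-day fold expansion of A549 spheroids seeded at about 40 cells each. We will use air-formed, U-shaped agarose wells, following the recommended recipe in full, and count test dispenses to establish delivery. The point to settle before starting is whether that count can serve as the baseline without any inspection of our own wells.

Delivery will count as an upper bound until collection is confirmed. Air-formed wells collect HeLa cells within minutes, whereas copper-cast wells can strand up to about half of those seeded, but A549 collection in our hands needs checking. We will examine about five spare wells from rim to base, about two hours after seeding and the next day, counting cells outside the aggregate. Seeded and starting numbers will be reported separately, with counting times. If essentially none lie outside, the baseline will equal delivery. Otherwise, we will subtract them before calculating expansion.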